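Digest a tissue with collagenase, and surely its collagen will vanish from the protein analysis. That guess is wrong for basement membranes, the scaffolds beneath cells. Collagen IV remains a leading signal, probably because the enzyme spares end pieces that mass spectrometers detect readily.

An equally plausible guess says that DNA split into single strands by alkali cannot enter a sequencing workflow built for double strands. Some purified alkaline extracts work well anyway, for reasons still unexplained. Both guesses confuse extensive damage with complete loss of information.

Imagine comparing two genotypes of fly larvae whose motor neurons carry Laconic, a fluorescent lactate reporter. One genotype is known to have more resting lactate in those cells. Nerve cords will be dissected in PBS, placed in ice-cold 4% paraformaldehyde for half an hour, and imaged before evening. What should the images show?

The quick answer, nothing useful, may sell these samples short too. Paraformaldehyde ends metabolism, but the reporter remains, much as collagen's ends do, and possibly retains its earlier shape.

In adult mushroom bodies, a brain centre for learning, this treatment leaves resting genotype differences readable without live imaging. There, suppressing lactate dehydrogenase raises the γ lobes' yellow-to-cyan ratio, signifying less lactate. The lactate-rich larvae should thus give the lower ratio, provided the method transfers. Find out by soaking fresh cords in 40 mM lactate or PBS and fixing them identically. Lactate should lower the ratio, and if it doesn't, matching genotypes would tell you nothing.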